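Seeing two good fits, a hurried microscopist might think two analyses interchangeable. Yet in dim retinal images, pooling each cell's photons gives longer fluorescence lifetimes than fitting small patches, possibly because sparse counts miss the last of the glow. Both pass routine checks. A method's internal tests say little about its agreement with another method.

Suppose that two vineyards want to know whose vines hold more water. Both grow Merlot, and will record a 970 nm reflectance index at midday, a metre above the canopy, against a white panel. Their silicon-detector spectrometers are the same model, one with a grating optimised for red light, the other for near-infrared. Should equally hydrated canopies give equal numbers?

Each group gets its own measuring route, and a bias belonging to that route leaves repeat readings reassuringly close. The gratings stand where the photon analyses stood, and the panel offers the comfort of a good fit. Either vineyard might therefore be wrongly declared drier.

Limited evidence from wheat indicates that different mirrors or gratings can offset this index despite white referencing, possibly because silicon responds weakly at 970 nm, letting stray light matter more. For vines this remains a suspicion. To settle it, aim both instruments at the same wet and dry canopies simultaneously, with identical height, view, panel and smoothing. Correct a steady gap by its mean, and a changing one by a regression allowing error in both instruments. Before comparing vineyards, try the correction on fresh vines, where the remaining differences should center on zero.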